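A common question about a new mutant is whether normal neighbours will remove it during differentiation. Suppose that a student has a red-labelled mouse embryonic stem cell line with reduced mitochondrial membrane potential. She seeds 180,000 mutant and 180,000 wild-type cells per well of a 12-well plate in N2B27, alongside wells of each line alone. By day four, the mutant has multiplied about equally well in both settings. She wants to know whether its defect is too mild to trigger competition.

The wells received roughly 90,000 cells/cm², over four times the recommended starting density, and such crowding can hide a loser. Defective cells stay alive through the integrated stress response and its effector ATF4. Wild-type neighbours appear to make them take up more proline, which represses ATF4 and kills them. Dense cultures probably exhaust the proline, switching competition off despite abundant contact. She should repeat the assay as follows.

1. Reduce the seeding, which matters most. Use 40,000 cells of each genotype per well, or about 20,000 total cells/cm², and 80,000 cells for each monoculture. Include half and twice these numbers, watching for poor growth in the sparsest wells.
2. Replace a fixed volume of medium containing about 0.2 mM proline every day. Avoid excess, since an extra 0.5 mM causes apoptosis even in wild-type monocultures.
3. Count on day three, when competition begins, and on day four. Divide each final count by the number seeded to obtain fold expansion.
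4. Calculate elimination = 1 − (mutant expansion in coculture / mutant expansion in monoculture). Keep the density with the highest value and healthy monocultures.
5. Stain for ATF4 on day three. A loser should have high levels alone and low levels in coculture.
6. Apply proline-free medium for 48 hours from day one. This should restore ATF4 and survival while differentiation continues, and half the normal proline should bring elimination back. Halofuginone at 20 nM should also rescue losers, although 10 nM or less may fail.
7. Measure proline in spent medium from dense wells, and test whether replenishing it restores elimination.

Evidence for the density trend is narrower than that for proline dependence, and laboratories disagree, so her own titration must decide. Crowded losers might also protect one another. The trend should not be assumed for supercompetition, and it does not apply to mechanical competition, where crowding promotes death.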